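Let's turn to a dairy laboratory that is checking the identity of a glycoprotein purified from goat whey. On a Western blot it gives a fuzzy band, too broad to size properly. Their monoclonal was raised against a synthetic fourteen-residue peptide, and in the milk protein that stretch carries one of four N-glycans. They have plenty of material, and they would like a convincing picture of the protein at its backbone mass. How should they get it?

Most of you would add PNGase F and probe with the same antibody, expecting a beautiful band once the sugar is out of the way. Be ready for an empty lane. As that enzyme removes a glycan, it turns the asparagine underneath into aspartate. You have just put a negative charge inside the epitope. The antibody never needed the sugar, and it may not even touch that residue, but it can still fail.

So split the digest three ways. Stain one part for total protein, beside a lane of enzyme alone. Blot the second with your monoclonal, and the third with an antibody that binds far from the glycans. If only your monoclonal fails, you have lost recognition, and the other blot is your picture. If both blots fail, check transfer. If the stained band has gone too, suspect protein loss.

EndoH keeps the asparagine and may keep your signal, though it won't remove complex glycans.

We have little evidence on how often this happens, and the charge explanation is unproven. You can test it with asparagine and aspartate versions of the peptide.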